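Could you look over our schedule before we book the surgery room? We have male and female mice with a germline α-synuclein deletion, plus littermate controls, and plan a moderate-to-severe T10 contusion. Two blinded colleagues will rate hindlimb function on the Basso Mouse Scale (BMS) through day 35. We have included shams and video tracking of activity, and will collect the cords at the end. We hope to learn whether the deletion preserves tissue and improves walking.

The main thing to add is a brief dopamine agonist challenge. Stepping probably leans harder on descending dopamine after contusion, so your mutants may score a couple of points lower even with better axon survival. Shams cannot show a weakness that only injury uncovers, and tracking may look normal.

On days 7 and 14, rate every mouse, then give SKF-81297 at 1 mg/kg intraperitoneally. It stimulates D1/D5 receptors directly, bypassing release. Have the same colleagues rate again after 15 minutes, noting who reaches plantar stepping (BMS 4 or above). Track movement time for 10 minutes with and without drug. Subtract each first score from the second and compare genotypes. Since support for this test is limited, randomize some of each genotype to vehicle and test the genotype-by-treatment interaction.

If only mutants improve, briefly and without becoming more active, their circuits probably survive but lack drive. Equal gains suggest nonspecific facilitation, while no gain settles nothing. Plot recovery from undrugged scores, and assess protection by counting axons and neurons, analysed by sex.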